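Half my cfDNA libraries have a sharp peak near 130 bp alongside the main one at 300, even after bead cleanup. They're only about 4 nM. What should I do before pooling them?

That peak is almost certainly adapter dimer, and I'd remove it with another bead cleanup before sequencing. The 300 bp peak is your real library, a roughly 167 bp insert plus adapters. Dimers cluster more efficiently than library, especially on patterned flow cells, so even a few percent can take a disproportionate share of reads.

At 4 nM you have little to spare, so if the libraries are already indexed, I'd combine the affected ones and clean them as a subpool, which usually recovers better than many dilute cleanups. Balance them by the molarity of the library region alone, roughly 200–700 bp on the trace, because qPCR and Qubit both count dimer. Keep half of each library in reserve.

Bring the subpool to at least 50 µL and add 0.9× well-mixed, room-temperature SPRI beads, or 0.8× if the dimer is heavy. Going lower starts to cost you the short, tumor-enriched fragments. Bind for five minutes, wash twice with fresh 80% ethanol, avoid overdrying, and elute in 15–20 µL of 10 mM Tris, or less than your original library volume. Expect to lose perhaps 20–40%, and save the supernatant until you've checked recovery.

Rerun the trace, aiming for dimer below about 0.5% by molarity for patterned flow cells, or a few percent for nonpatterned ones. Then quantify by qPCR and combine with the clean libraries in proportion to sample number. If you're comparing fragment lengths, give the clean ones the same cleanup to avoid a batch effect.

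If dimer persists, repeat the beads once, or use a Pippin or gel to collect about 200–600 bp, accepting greater loss. If you end up too dilute to load, run three or four cycles with P5/P7 primers and clean again. Amplify only after removing the dimer, since PCR favors it.

Next time, try two- to fivefold less adapter for low-input samples, and add it separately from the ligation mix.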